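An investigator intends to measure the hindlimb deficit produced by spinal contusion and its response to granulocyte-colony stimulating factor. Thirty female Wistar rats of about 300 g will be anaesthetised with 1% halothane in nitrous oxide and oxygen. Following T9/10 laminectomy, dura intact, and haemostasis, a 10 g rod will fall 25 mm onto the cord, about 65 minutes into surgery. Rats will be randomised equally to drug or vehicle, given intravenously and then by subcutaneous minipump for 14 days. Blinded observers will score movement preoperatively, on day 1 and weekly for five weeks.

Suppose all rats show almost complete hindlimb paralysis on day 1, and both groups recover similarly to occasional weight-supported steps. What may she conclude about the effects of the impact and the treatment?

I start with what a locomotor score responds to, which is anything that stops a rat moving its hindlimbs. There is no laminectomy-only group, so the day 1 deficit formally includes anaesthesia, wound pain and surgical exposure. What would I see if the rod had done nothing? After an hour or so of halothane and a laminectomy with the dura intact, rats should be walking by the next day, perhaps a little stiffly. An accidental cord injury might affect an occasional animal, but it would not nearly paralyse all thirty and leave them impaired for five weeks. A 10 g rod falling 25 mm readily explains that course, so the missing sham hardly weakens the attribution.

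Next I wonder whether the score could hide a drug effect. On day 1 it is near its floor and says little about early protection. Occasional weight-supported stepping, however, leaves room to detect both worse function and better function, such as consistent stepping and coordination. A substantial benefit should therefore be visible, although modest tissue sparing might not be.

Could the recovery itself be credited to G-CSF? If the drug did nothing, I would still expect improvement as spinal shock and oedema resolve and spared pathways adapt. The vehicle group shows exactly that, and the treated group does no better.

I think she may conclude that the impact caused a severe hindlimb deficit followed by partial spontaneous recovery, and that this G-CSF regimen produced no detectable locomotor improvement over five weeks. With fifteen rats per group, a small benefit remains possible, and the result does not settle other doses or schedules. A sham group would quantify the minor, transient surgical contribution but would be very unlikely to change either conclusion.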